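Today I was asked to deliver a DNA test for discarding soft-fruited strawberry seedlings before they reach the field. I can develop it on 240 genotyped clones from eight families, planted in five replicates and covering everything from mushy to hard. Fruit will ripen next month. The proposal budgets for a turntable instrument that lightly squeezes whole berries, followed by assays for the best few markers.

The DNA test can only be as good as the phenotype I train it on. With the turntable alone, I might find no useful markers or end up discarding good seedlings. Its reading may blur skin and flesh together with size and turgor, and an allele that firms flesh can also weaken skin.

So my primary traits will be two hand scores from 1 to 9, a thumb rub for skin strength and a gentle squeeze for flesh firmness, from people trained together. We'll score three ripe primary or secondary berries per plot on picking day, after their turntable reading. I'll adjust each trait for date and assessor as random effects and carry forward genotype means weighted by replication.

The advantage of hand scores isn't widely established. I'll therefore compare heritabilities and test predictions on a held-out fifth of the clones about 100 times. The instrument takes over only if it does at least as well on both.

Before ordering assays, I'll check each marker's direction in both tissues. If many loci contribute, I'll recommend culling on genomic predictions for skin and flesh instead.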